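# Adamantane labeling activates RAW 264.7 macrophages without any cyclodextrin

When you metabolically label macrophages with adamantane for host-guest targeting, it is natural to treat the tag as a passive handle and credit extra tumor-cell capture to cyclodextrin binding. But labeling itself activates RAW 264.7 cells. Ac4ManNAda at 400 µM for 48 h raises CD11b and lifts CD86, F-actin and migration to roughly the levels induced by LPS (100 ng/mL, 24 h). It does not induce nitric oxide in the day after labeling, so a negative Griess assay then does not mean the cells are resting.

The activation tracks with adamantane rather than plain ManNAc, although the molecular mechanism isn't established. Sugar-free amantadine and adamantanecarboxylic acid both raise CD11b and F-actin to varying degrees, while ManNAc does not raise activation markers. Amantadine pretreatment also increases association with 4T1 tumor cells in step with dose, though double-positive flow events do not separate adhesion from engulfment.

Start with tag-only and sugar-only controls, without cyclodextrin. Treat cells for 48 h with 400 µM amantadine or 2 mM ManNAc, the fivefold excess allowing for poor sugar uptake. Stain for CD11b and CD86 alongside labeled and solvent-matched cells. The controls are separating tag from sugar if CD11b rises with amantadine but not ManNAc, while their MTT signals stay at 70% of untreated or more. Labeling itself lowers MTT by about a third, slowing growth without killing cells.

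Plain ManNAc cannot rule out stress from a hydrophobic, acetylated sugar, so add 400 µM Ac4ManNAc. A rise with it implicates the acetylated sugar, in which case replacing adamantane might not help. Test your labeling reagent for endotoxin too.

Whatever drives the activation, isolate recognition by keeping the macrophages the same and varying the target. Co-culture labeled macrophages 1:1 for 4 h with unmodified targets, cyclodextrin-tagged targets (50 µM DSPE-PEG2000-β-CD, 2 h), and tagged targets pre-blocked with excess amantadine. Tagged targets give more double-positive events than either control, so crediting that difference to host-guest recognition is still right. Expect blocking to be substantial but incomplete.

This activation holds in RAW 264.7 cells, where CD86 stays raised for at least 48 h after washout. It isn't established for primary or human macrophages, other immune cells, lower Ac4ManNAda doses or other attachment methods, so check those before assuming the tag is inert.

If labeling leaves CD11b, CD86 and capture of unmodified targets unchanged in your cells at your dose, this confounding is probably small, and you can proceed with the target comparison. If any rises, make labeled macrophages with unmodified targets your baseline, and treat blockable capture above it as a conservative estimate of recognition.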